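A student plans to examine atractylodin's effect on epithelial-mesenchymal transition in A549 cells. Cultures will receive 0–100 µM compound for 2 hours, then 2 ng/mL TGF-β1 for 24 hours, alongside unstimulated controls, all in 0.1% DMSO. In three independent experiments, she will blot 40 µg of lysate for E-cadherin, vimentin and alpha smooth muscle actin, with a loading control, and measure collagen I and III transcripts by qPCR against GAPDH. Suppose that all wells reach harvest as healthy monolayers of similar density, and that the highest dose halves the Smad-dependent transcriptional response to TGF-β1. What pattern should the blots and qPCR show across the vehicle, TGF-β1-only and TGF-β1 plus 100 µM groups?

TGF-β1 activates Smad2/3 in A549 cells, inducing mesenchymal and matrix genes along with repressors of E-cadherin, such as Snail. Halving that transcriptional response should weaken both changes without abolishing them. Toxicity could also lower mesenchymal markers, but it would require appreciable cell injury or loss, and these wells are healthy and similarly dense. Equal protein loading and matched DMSO further support reading the differences as regulation.

Protein changes need not be exactly halved, because existing protein turns over slowly relative to a 24-hour treatment. Collagen transcripts should respond most clearly, while alpha smooth muscle actin may shift only modestly.

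Vehicle cells should therefore show the strongest E-cadherin and basal vimentin, alpha smooth muscle actin and collagen I and III transcripts. TGF-β1 alone should give the weakest E-cadherin and the highest levels of all four mesenchymal markers. TGF-β1 plus 100 µM atractylodin should fall between them, with E-cadherin partly preserved, weaker mesenchymal bands and collagen induction roughly halved, indicating partial suppression of the transition.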